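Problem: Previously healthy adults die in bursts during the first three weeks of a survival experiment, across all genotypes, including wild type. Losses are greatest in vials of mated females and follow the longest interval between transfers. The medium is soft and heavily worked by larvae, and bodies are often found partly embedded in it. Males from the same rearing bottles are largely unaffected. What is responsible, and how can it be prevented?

The adults are most likely getting stuck and drowning in medium liquefied by their own larvae. Young mated females lay heavily, and by three or four days at 25°C the larvae are large enough to churn the surface into a paste. That explains why males are spared, genotype makes no difference, and losses follow the longest gap.

The fixes, in order of usefulness, are these:

1. Transfer every two days for the first three to four weeks, including weekends, so that larvae never get large. Three transfers a week is usually enough once laying declines.
2. Reduce density to about ten females per standard vial, using the same number in every group.
3. Firm up the medium to around 1.5% agar, and let vials dry and reach room temperature before use so there is no condensation.
4. Leave out live yeast, which stimulates laying. Do this in all groups, since it also affects lifespan.
5. Keep vials on their sides so that flies fall onto a dry wall, and tap gently at transfer so that loose food doesn't land on them.

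To confirm the cause, run a few vials of females on two-day transfers beside the old schedule for two weeks. The bursts should disappear with the shorter interval. If flies still stick and there is a shiny, slimy or sour-smelling film before larvae have worked the surface, bacterial growth is probably contributing. In that case, check the preservatives and restart the stocks from bleached embryos.

Where frequent transfers are impossible, virgin females or males avoid the problem, although mating status and sex both change lifespan, so they answer a somewhat different question. If females are being housed with males, removing the males after 48 hours helps, but stored sperm will keep producing larvae for a week or two.

In the existing data, censor flies recorded as clearly trapped. Repeat the female cohorts if losses were substantial, because drowning is hard to distinguish from sinking after death. The male data should remain usable.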